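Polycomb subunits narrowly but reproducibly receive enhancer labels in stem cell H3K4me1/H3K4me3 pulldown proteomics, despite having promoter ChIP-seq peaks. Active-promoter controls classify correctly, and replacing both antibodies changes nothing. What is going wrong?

Probably the pulldowns are right and the labelling rule is wrong. Pulldowns report the marks across all the chromatin a protein occupies. In embryonic stem cells, Polycomb spreads broadly around repressed promoters, where H3K4me3 and H3K4me1 can be similarly low. Expect near ties, which can tip PRC2 in particular into "enhancer" calls. Replicates and new antibodies sample the same chromatin, and your H3K4me3-rich active-promoter controls wouldn't reveal this.

1. Compare both marks' ChIP-seq signals across whole Polycomb domains, active promoters and enhancers, or use qPCR on your IPs. Similarly low levels across Polycomb domains support this explanation in your cells.
2. Flag all PRC1 and PRC2 calls as unreliable, whichever way they lean. Leave other near-equal ratios unassigned, setting the cutoff from your known wrong calls. An H3K27me3 pulldown can define a Polycomb class. H3K27ac helps distinguish active elements.
3. If the promoter centres strongly favour H3K4me3, suspect recovery of their flanks or poised enhancers. Check how much Polycomb signal lies outside those centres, including several kilobases of flank, and rely on ChIP-seq for location.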